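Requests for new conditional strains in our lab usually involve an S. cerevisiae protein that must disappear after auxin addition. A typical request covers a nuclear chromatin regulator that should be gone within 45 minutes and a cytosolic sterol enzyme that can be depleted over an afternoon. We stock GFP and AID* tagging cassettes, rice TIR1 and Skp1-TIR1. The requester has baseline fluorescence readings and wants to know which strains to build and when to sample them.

1. Choose the receptor by weighing speed against baseline preservation. Although ligase assembly arguments and fission yeast practice favour Skp1-TIR1, the fusion can weaken degradation in budding yeast. Plain TIR1 is faster but may remove about a third of the target beforehand. The fusion removes little beforehand but needs two to three hours. Start with plain TIR1 for the regulator and the fusion for the enzyme.

2. Use a medium-strength promoter, because strong receptor expression encourages degradation without auxin.

3. Tag a terminus that the protein does not need for function. Consider capping the degron's outer end with Cup1, since N-terminal Cup1-AID* can reduce basal loss. Do not substitute other caps untested, as they can ruin the signal.

4. Measure background-subtracted fluorescence F without auxin, and calculate leak = 1 − F(receptor)/F(no receptor). Use the identical tagged construct in both strains, because tags themselves change fluorescence.

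5. Add 1 mM NAA in early log phase and follow F(t)/F(0). Treat the receptor-free strain too, because NAA can lower the signal without targeted degradation.

6. Match sampling to location. With plain TIR1, sample nuclear targets every few minutes, since they may clear in about twenty minutes rather than the fusion's two hours. Follow cytosolic targets for several hours. Keep the least leaky design that meets the deadline.

7. Compare tagged and untagged strains without auxin for abundance and a relevant phenotype. Even with the fusion, healthy growth can conceal an impaired protein.

8. For production strains, try induction before and after the diauxic shift. Competing enzymes may be best removed early, whereas arresting growth before the pathway is active can greatly reduce titre.

These defaults rest on limited GFP reporter evidence, and the mechanism is unknown. Treat the times as approximate, and repeat steps 4 to 6 for other species, fusion designs or TIR1 variants.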